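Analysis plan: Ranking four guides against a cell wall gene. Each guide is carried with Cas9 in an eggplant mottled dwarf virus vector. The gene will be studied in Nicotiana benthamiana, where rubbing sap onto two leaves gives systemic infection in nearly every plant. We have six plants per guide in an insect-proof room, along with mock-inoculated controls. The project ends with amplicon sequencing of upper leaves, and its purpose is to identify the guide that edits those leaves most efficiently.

Most people would inoculate the plants directly and compare indel frequencies, and that is the right approach here. Grafting becomes useful when the target resists mechanical inoculation, as tobacco does. In that case, tobacco serves best as the rootstock beneath a healed, inoculated N. benthamiana scion. Our target is already reliably infected by rubbing, so a graft would only add work.

We will inoculate all plants on the same day and randomize their positions. About a week after systemic symptoms appear, we will collect young symptomatic leaves from matching positions, recording any plants that escape infection. For each target copy, editing frequency will be indel reads divided by total reads. Mock controls will show the background error.

The plant is the unit of replication. We will report individual values and each guide's mean with a confidence interval, and rank guides by their means while noting close calls.

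Leaf editing overstates the recovery of edited plants from tissue culture, but we are regenerating nothing. We will therefore report the leaf frequencies without any discount.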